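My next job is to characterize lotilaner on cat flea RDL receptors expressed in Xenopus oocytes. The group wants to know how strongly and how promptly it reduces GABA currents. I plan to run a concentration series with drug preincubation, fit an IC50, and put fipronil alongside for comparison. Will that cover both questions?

That covers only potency. On wild-type Drosophila RDLac, 100 nM lotilaner arriving with 1 μM GABA boosts the first peak by roughly 30% on average, then inhibits. Fipronil, similarly potent after preincubation, inhibits immediately. Whether flea receptors do this is an open question.

I'll give unexposed cells five GABA pulses at EC10 or below, then at least two with 100 nM drug, without preincubation. Fipronil and the inactive enantiomer get separate cells. I'll normalize to baseline five, average each pulse across about ten cells, and report pulse one separately beside the IC50.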